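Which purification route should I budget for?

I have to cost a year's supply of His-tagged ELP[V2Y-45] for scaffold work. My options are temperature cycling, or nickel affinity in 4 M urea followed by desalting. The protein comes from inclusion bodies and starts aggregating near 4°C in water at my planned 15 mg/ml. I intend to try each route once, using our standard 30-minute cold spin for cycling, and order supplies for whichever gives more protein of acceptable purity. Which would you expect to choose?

A cycling yield is whatever survives in the cold supernatant and then sediments in the warm spin, so it depends on how you run each step. Your protein's transition stretches across a range of temperatures, and the bulk of it can survive the cold step. Losses there climb with time, however, and your standard spin can throw away about a third. That could tip the comparison toward nickel unfairly.

For the cycling trial, use a pre-chilled rotor and a cold spin of 2 minutes at 4°C and 17,000 g. This can cut the loss by half, although the gain in your machine needs checking. Leave the warm collection spin at 20 minutes. Save the cold pellet and compare it with a volume-matched supernatant on a gel. Put both final products on the gel too, since nobody has established whether the brief spin reduces purity.

For this construct, nickel followed by desalting gives purity similar to cycling, with slightly less product. Budget for cycling with the short cold spin, and switch only if your own comparison favors the column.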